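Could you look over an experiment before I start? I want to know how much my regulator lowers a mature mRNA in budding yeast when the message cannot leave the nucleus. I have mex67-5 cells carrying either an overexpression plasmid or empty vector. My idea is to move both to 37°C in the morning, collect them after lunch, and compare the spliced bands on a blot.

Switch to mex67-5 rrp6Δ and collect earlier. Trapped mRNA can be degraded by the nuclear exosome, leaving your control with little for the regulator to lower. Removing Rrp6 protects that RNA. Run an empty-vector time course, and harvest when old message has mostly gone but the spliced band is still strong, perhaps after an hour. Repression is one minus the regulator-to-vector ratio of SCR1-normalised spliced signal. Labs report mixed outcomes, so confirm that the deletion restores your control band and that overexpression then reduces it.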